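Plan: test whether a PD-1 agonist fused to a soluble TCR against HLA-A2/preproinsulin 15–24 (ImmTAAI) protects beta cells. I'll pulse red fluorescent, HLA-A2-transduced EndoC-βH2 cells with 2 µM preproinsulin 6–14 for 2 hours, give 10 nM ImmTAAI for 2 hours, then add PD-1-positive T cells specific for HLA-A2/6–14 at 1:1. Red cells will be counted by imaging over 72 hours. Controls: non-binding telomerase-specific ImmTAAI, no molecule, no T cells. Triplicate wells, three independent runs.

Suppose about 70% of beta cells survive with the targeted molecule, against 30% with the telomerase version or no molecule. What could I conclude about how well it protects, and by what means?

The gap in your controls is that the telomerase version lacks both beta-cell binding and the ability to present its PD-1 agonist there. If your conclusion proved wrong, it could be because the bound protein simply obstructed T cell recognition, which would give the same pattern.

For that to explain the rescue, it would have to mask much of the antigen or disrupt the contact itself. Your ImmTAAI binds HLA-A2 carrying 15–24, whereas the T cells recognise separate HLA-A2 molecules carrying 6–14. Pulsing with 2 µM peptide should make their targets plentiful, while naturally presented 15–24 occupies only a tiny share of surface HLA. So few small bound proteins are unlikely to compete or crowd appreciably, although they can still signal by engaging PD-1 within the synapse.

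The pulse might also displace some 15–24, but that would weaken protection, and the cells keep supplying new complexes. It could not create the difference from your control.

You could conclude that the targeted molecule gives substantial, partial protection. Taking survival relative to the wells without T cells, loss falls from 70% to 30%, so it prevents about 57% of the loss at this dose and cell ratio over 72 hours. Protection requires targeting, since the same agonist free in solution does nothing. The likeliest mechanism is local PD-1 agonism by molecules tethered to the beta cells. PD-1-negative T cells or a TCR-only construct would demonstrate that directly, but physical blocking is a poor rival explanation in this design.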